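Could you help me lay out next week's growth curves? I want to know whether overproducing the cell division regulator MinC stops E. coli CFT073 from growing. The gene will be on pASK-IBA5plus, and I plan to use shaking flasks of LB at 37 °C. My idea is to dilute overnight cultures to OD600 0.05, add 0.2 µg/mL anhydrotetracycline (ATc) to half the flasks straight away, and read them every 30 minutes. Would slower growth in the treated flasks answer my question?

It would not, and the most important change is to hold back the ATc until OD600 0.5.

In CFT073 in LB, your dose added at inoculation slows cells carrying pASK-IBA5plus even when it has no insert. Your treated flasks could therefore fall behind whether or not MinC does anything. Trying ATc on plasmid-free cells would give you false reassurance, because they are not significantly affected. The slowdown takes both the inducer and the vector, for reasons that remain unexplained. When the same dose goes in at OD600 0.5, the empty-vector strain shows no detectable inhibition.

Here is how I would run it.

1. Start three independent cultures each of the MinC strain, the empty pASK-IBA5plus strain and plasmid-free CFT073, all without ATc. Give the two plasmid strains the same antibiotic.
2. As each culture reaches OD600 0.5, divide it in two. Go by its density, since the flasks may get there at different times.
3. Add 0.2 µg/mL ATc to one half and leave the other untreated, giving 18 flasks in all.
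4. Keep reading OD600 every 30 minutes, and plot against time since the split.
5. Confirm that the treated and untreated empty-vector curves overlap.
6. Compare the induced MinC cultures with the induced empty-vector cultures. If MinC levels off while the control keeps climbing, you have evidence of inhibition.

Simply adding an empty-vector flask to your original schedule would leave you with a reference that is already struggling. That might conceal a real effect, though such concealment is unproven.

The later start leaves only a few doublings. That is enough to reveal growth arrest, but a mild or slow effect could slip past, so describe matching curves as "no inhibition detected in this window." Since you are asking whether growth stops, induce at 0.5 and base your answer on step 6.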